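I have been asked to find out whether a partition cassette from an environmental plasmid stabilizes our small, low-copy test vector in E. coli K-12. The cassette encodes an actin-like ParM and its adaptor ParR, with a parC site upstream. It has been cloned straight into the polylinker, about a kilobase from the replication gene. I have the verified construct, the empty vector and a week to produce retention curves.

Does being so close to the replication gene matter? It would with a type IA cassette, whose ParB loads at parS, spreads for kilobases and can silence vector genes, making a working system look inactive. In that case I would flank the insert with lac operators and put lacIq on the backbone, since operators need plenty of LacI to act as roadblocks.

However, ParM and ParR make this a type II system. ParR forms a compact complex at parC, and there is no ParB to travel into the backbone. I can use the construct as it is.

First I will confirm that the empty vector is lost quickly in our strain. Then I will grow three independent cultures of each plasmid without antibiotic, diluting 1:1,000 per passage for about ten generations each time. At 0, 20 and 40 generations, I will plate on nonselective agar and replica plate onto antibiotic. Retention is resistant colonies divided by all colonies tested. If it stays consistently above that of the empty vector, I will report stabilization.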